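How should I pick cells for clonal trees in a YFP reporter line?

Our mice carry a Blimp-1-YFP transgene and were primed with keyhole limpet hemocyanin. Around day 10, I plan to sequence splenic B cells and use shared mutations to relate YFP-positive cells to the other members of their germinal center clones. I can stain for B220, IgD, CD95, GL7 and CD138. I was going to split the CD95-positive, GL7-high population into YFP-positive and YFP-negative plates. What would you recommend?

Add a fraction, or your trees may lack their most differentiated members. Rising Blimp-1 appears to go with falling GL7, which carries mutated cells out of a GL7-high gate.

Start from all B220-positive, IgD-low, CD95-positive cells and view YFP against GL7. Establish the detection limit with wild-type germinal center cells, and place the bright boundary roughly where CD138 emerges. Sort GL7-positive cells as negative, dim and bright. Then add the YFP-bright cells that have little or no GL7. Their YFP-dim neighbors are expected to be mostly germline, so omit those, along with conventional B220-intermediate, CD138-positive plasma cells.

This pattern comes from limited work with a GFP knock-in and another antigen, and your transgene may behave differently. First sequence a few cells from every fraction, including those you would omit. Use in-frame reads without premature stops and bases with quality scores of at least 30. Mutation load is 100 times the germline mismatches divided by the bases assessed. Retain fractions where most cells exceed the background seen in follicular B cells.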